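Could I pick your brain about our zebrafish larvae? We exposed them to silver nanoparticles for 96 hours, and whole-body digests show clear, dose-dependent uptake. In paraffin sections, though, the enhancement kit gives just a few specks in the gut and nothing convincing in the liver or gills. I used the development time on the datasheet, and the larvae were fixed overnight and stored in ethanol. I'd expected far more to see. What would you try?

My best bet is that the stain is partly right, and much of the silver in your digests was in the gut lumen or stuck to the skin. Whole-body measurements count that as uptake, and processing washes a lot of it away. Whatever reached the liver may be too sparse for the standard development time.

I'd start with a development series on your existing blocks, then work through the other possibilities:

- Underdevelopment is the quickest to test, since datasheet times are usually meant for immunogold. Try one, two and three times the stated time at a fixed temperature, replacing the developer for each interval. Include unexposed larvae and your nanoparticles set in agarose and processed alike. Dewax fully and rinse well in ultrapure water, because chloride and phosphate cause precipitates. Use the longest time that leaves the unexposed larvae clean.
- To test for gut and surface silver, digest one group straight after rinsing and another after 24 to 48 hours in clean water. A large fall suggests that much of it was never absorbed.
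- Silver may have leached during fixation or storage. Compare digests of fresh and stored larvae, and measure the used fixative and ethanol. If losses are large, fix for two to four hours and embed promptly, or use cryosections.
- Absorbed silver may be bound to proteins in a form that doesn't seed development. Sulphide treatment can reveal it, but also reveals natural zinc, so it needs treated, unexposed controls.

If the agarose control stays blank, suspect the kit or the processing. If it blackens while the liver stays clear, send unstained, unfixed cryosections from top-dose and control larvae for laser ablation ICP-MS, which detects silver whatever its form.

Check on a neighbouring H&E that your sections actually include the tiny liver, and keep an undeveloped section for comparison, since larval melanin looks very like silver grains.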